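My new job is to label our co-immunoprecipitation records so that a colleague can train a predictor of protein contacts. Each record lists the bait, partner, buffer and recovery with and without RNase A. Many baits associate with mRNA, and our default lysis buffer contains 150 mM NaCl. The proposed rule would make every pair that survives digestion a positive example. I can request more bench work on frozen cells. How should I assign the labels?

The predictor will learn whatever my positives contain, so I need to be careful about what survival means. Overexpressed CERKL keeps PABP, HSP70 and RPS3 through a digest at 150 mM NaCl. It also keeps them in high salt, but digestion in high salt reduces all three. The RNA might be packed out of the enzyme's reach until salt opens the particle, or it might be cut anyway while salt-sensitive contacts hold the proteins in place. Our rule would pass all three as positives and miss the contribution from RNA.

I can't simply reverse the labels, since eIF3B stays on that same bait after high-salt digestion, and our baits may behave differently again. The records need sorting and some need retesting.

1. Pairs already released by RNase in ordinary buffer get labelled RNA-dependent, with no further work.
2. Pairs that survived only an ordinary digest are set aside if either member associates with mRNA.
3. For each of those, I'll request one lysate split into six tubes, with two each adjusted to 150, 450 and 600 mM NaCl before any enzyme goes in.
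4. One tube at each concentration gets RNase A to 100 µg/mL, and its twin gets buffer. All are incubated identically and then immunoprecipitated.
5. I'll divide partner signal by bait signal and compare the twins. A fall that requires both enzyme and high salt earns the label "RNA-dependent at high salt".
6. Where salt strips the partner from the undigested tube, I'll ask for an intermediate concentration, such as 300 mM.
7. Pairs unaffected by digestion throughout get labelled RNA-independent over the tested range. They show association, which can include bridging by a third protein.

I'll pass that last group to my colleague as candidate positives and keep the set-aside records out of training until their retests are done.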